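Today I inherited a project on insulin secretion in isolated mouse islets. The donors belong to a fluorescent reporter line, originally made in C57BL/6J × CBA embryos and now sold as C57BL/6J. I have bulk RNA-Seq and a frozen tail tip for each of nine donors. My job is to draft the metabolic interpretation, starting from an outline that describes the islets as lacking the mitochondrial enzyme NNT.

Those founding embryos were partly CBA, a strain with intact Nnt. That allele can survive backcrossing, whatever the catalog says, so I need each donor's genotype before writing "deficient." Gene totals won't help, because the deleted allele is still transcribed. I'll search the raw reads for exact 31-base matches to retained exon 2 and to exon 9, checking that the latter lies inside the deletion. Clear support for both means an intact allele. Plentiful exon 2 alone indicates homozygous deletion. For sparse counts and zygosity, I'll run tail PCR that distinguishes both alleles.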